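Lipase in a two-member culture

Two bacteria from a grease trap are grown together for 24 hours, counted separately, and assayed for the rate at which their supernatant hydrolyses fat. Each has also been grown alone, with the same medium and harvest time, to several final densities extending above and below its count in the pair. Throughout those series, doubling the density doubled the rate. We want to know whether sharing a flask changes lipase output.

Multiplying activity per cell by abundance misleads when accumulated enzyme levels off with density, because a change in numbers then resembles a change in secretion. Here both species show proportional output across the relevant densities, so the ordinary calculation is sound.

Divide each species' monoculture rate by its monoculture count, multiply by its count in the pair, and add the two products. Compare this total with the observed rate, allowing for assay and counting errors. Provided the two supernatants' rates add when blended, a clear difference indicates an apparent change in secretion.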